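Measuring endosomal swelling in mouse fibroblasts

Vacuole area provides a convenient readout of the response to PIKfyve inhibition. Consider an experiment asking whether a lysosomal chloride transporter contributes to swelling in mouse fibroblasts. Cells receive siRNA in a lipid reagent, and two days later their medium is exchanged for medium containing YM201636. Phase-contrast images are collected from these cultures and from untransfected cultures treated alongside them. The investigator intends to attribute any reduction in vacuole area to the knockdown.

This comparison requires equal dissolved doses, which a direct exchange may not provide. Residual transfection reagent can bring YM201636 out of solution, making transfected cells appear resistant. A two-day interval is not known to prevent this, and a partial dose can still produce vacuoles.

Warm at least 8 mL of complete medium per 35 mm dish, and prepare the inhibitor in a fresh portion. Remove the old medium, then **rinse at least three times** with about 2 mL of drug-free complete medium, rocking and aspirating without drying the monolayer. Rinse vehicle and untransfected cultures equally. Time the incubation from the addition of treatment medium, using a dose and duration established in rinsed fibroblasts.

Inspect for new particles at the start and end of treatment against a transfected vehicle culture. Include mock-transfected cells, which should vacuolate as strongly as untransfected cells given the same drug preparation. If either check fails, increase the rinses before the concentration. The precaution rests on bench experience, and neither the extent of loss nor the range of reagents responsible has been established.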